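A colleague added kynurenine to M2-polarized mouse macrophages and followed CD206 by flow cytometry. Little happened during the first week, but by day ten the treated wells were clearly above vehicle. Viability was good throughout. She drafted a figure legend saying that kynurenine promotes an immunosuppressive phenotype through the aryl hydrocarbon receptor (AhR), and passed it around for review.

Crediting the known receptor is customary, but it overlooks what macrophages make from kynurenine in ten days. The likely mediator is their own quinolinate, proposed to act through NMDA receptors, Foxo1 and PPARγ. Before naming a receptor, she should compare vehicle, kynurenine and equimolar quinolinate, each with and without the kynurenine 3-monooxygenase inhibitor UPF648, and confirm by mass spectrometry that quinolinate production falls. If kynurenine stops working while quinolinate still raises CD206, the legend should credit conversion. If kynurenine still works, direct signaling or another metabolic branch becomes more likely.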